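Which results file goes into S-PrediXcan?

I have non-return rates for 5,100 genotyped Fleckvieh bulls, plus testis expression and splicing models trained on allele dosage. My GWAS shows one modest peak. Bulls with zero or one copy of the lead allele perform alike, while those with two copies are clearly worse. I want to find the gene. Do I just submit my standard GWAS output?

That pattern looks recessive, and additive statistics dilute it. Rerun your mixed model with codings 1/0/0 and 0/0/1. Keep each variant's result with the smaller P value, flipping the sign for 1/0/0. If the peak strengthens, give those statistics, unthresholded, to both S-PrediXcan and coloc.abf. Your dosage models remain usable, since the same haplotype can change splicing additively while harming only homozygotes. Picking between codings inflates significance, so treat gene P values as approximate, check inflation away from peaks, and require PP.H4 above 0.8.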